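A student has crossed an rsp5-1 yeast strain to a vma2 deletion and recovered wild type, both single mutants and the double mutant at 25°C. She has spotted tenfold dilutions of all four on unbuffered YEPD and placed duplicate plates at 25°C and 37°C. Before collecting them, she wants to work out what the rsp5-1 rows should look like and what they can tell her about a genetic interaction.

A spot becomes visible through repeated cell divisions, so its density reflects how well a genotype divides on that medium at that temperature. Define fitness, W, as growth relative to wild type on the same plate. If two mutations act independently, each scales growth by its own factor:

W(double) ≈ W(rsp5-1) × W(vma2Δ).

The first factor depends on the medium. YEPD buffered to pH 5, often chosen for vma mutants, suppresses rsp5-1 and keeps that factor well above zero at 37°C. Her plates are unbuffered, so the ordinary temperature sensitivity applies.

At 37°C, then, W(rsp5-1) is near zero, and the product is near zero too. She should expect little or no growth in either row carrying rsp5-1, while wild type grows well. An empty double mutant row says nothing about an interaction, because independence already predicts it.

At 25°C, both factors are above zero. She can estimate them from colony sizes, multiply them, and compare the double mutant with the result. A shortfall that recurs in independent spores indicates a negative interaction.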